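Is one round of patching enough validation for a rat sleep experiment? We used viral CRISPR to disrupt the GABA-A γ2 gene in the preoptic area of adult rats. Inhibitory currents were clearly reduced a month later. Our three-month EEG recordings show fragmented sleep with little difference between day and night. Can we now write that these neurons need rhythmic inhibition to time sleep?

Not yet, because you may have made a lesion. Adult γ2 loss can resemble clean disinhibition at four weeks and kill neurons by weeks eight to twelve. That evidence is largely qualitative and from one mouse nucleus, so check your rats. At four, eight and twelve weeks, stain for cleaved caspase-3 and count neurons independently of the reporter, alongside control-guide animals. To test rhythmicity, replace γ2 in adults with a constantly expressed, guide-resistant copy. Confirm steady, near-normal protein, inhibitory currents that persist equally by day and night, and survival through the final EEG.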